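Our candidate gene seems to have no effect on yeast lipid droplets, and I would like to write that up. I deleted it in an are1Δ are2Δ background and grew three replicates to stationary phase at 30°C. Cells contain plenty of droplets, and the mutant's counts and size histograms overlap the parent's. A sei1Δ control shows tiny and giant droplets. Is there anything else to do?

Go ahead with your 30°C data, comparing counts and full size distributions across the biological replicates. That temperature can hide defects in yeast making only steryl esters, such as dga1Δ lro1Δ, whose sparse droplets call for a day at 37°C. Your are1Δ are2Δ cells store triacylglycerol instead, and seipin defects in such cells are strong at either temperature. Your control confirms that the assay can reveal one, so there is no need to regrow anything warmer. Report no detectable morphology change in this background, and show the control alongside.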